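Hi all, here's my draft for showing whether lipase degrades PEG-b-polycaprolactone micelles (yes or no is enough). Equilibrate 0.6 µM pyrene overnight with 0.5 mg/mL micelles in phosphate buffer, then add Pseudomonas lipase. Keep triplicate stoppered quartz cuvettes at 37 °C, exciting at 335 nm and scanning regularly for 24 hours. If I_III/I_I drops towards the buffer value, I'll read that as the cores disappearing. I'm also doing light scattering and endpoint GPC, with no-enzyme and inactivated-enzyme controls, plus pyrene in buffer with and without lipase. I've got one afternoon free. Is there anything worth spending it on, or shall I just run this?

Pyrene reports the polarity of its surroundings, so a fall in I_III/I_I is the right direction for a probe leaving polycaprolactone cores for water. At 0.6 µM against 0.5 mg/mL polymer, excimer formation should be minor, and overnight equilibration should give a settled starting value.

Could the ratio stay high despite degradation? Pyrene strongly favours hydrophobic sites, so it may remain in surviving cores until much of the polyester has gone, or associate with oligomers or the enzyme. That would matter if you wanted a rate, or if fluorescence were your only evidence. You need only yes or no, however, and endpoint GPC reports chain cleavage regardless of where the probe sits. Pyrene with lipase alone also shows what ratio to expect if the protein binds it.

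Could the ratio fall without degradation? Warming, adsorption to the cuvette and photobleaching would also affect the no-enzyme sample, and a band ratio is fairly tolerant of simple signal loss. Protein disturbing the micelles without cutting them is addressed by the inactivated enzyme. Stoppers limit evaporation, while light scattering gives a separate view of whether particles vanish or aggregate.

What about an inactive batch of lipase, or acid accumulating? Complete hydrolysis would release only a few millimolar acid at most, which ordinary phosphate buffer should largely absorb, and by then you would already have your answer. Dead enzyme is possible, but Pseudomonas lipases generally attack polycaprolactone readily, and a positive result would establish activity by itself. An advance assay would matter only if every readout came back unchanged, and would be no harder to do at that point.

So would an afternoon of preliminary work alter the experiment? A critical micelle concentration or a pyrene calibration would help turn the ratio into an amount of core remaining, which you have not asked for. The plausible ways of getting the wrong yes or no are already covered by a control or an independent measurement.

Keep your afternoon and run it as drafted.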